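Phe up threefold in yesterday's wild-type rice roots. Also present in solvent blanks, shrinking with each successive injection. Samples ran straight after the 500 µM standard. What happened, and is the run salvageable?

This is almost certainly carryover from the 500 µM standard, probably from the needle, seat or injection valve. Contaminated solvent would give a steady blank peak rather than a shrinking one. The run is probably partly salvageable, but don't trust the threefold increase yet.

1. Plot Phe area against injection order for samples and blanks. Carryover should inflate the first samples most, with later ones settling to your usual wild-type level.
2. Compare each sample with the nearest preceding blank, or the first blank if they all ran afterwards, bearing in mind that this underestimates earlier carryover. Keep values where you can show that the contribution is below about 5% of the sample peak. Don't subtract blanks, because the contribution changes with every injection.
3. Check the other compounds in the standard, especially Trp, Tyr and Leu. Those absent from the blanks should be usable. Check any low calibrators that followed the high one too.
4. Flush the injector and column until the blank is below 20% of your lowest calibrator, then reinject the affected extracts with fresh calibrators. Extracts kept capped and cold since yesterday should be fine for Phe. Use untouched aliquots if you have them.

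Reinjecting the first and last root samples is the quickest confirmation. If they remain threefold high after clean blanks, the Phe is in the extracts, so check the dilution and internal standard, then re-extract spare tissue alongside an extraction blank before calling it biological.

Next time, run standards from low to high, follow the top one with two or three blanks, and randomise the samples. Lower the top standard to 50 or 100 µM if that covers your range, and lengthen the needle wash, using something like 50% methanol with 0.1% formic acid.

If carryover persists, run the gradient without an injection. A peak there points to the column or flow path, while a peak only after injections makes the needle seat and rotor seal the parts to inspect.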